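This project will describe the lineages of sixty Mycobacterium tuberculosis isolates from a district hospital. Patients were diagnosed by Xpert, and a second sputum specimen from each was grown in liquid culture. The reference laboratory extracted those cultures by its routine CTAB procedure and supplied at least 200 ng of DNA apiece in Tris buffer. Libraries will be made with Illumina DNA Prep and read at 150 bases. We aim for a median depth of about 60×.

A hasty assessment would see the word Xpert and wrongly declare these extracts unfit for sequencing. That concern applies when the material being extracted has been treated with Xpert sample buffer, which can leave high measured yields but failed libraries. Rapid lysis reagents each need their own compatibility test, since chemistry alone predicts poorly. Alkaline GenoLyse, for instance, can work after precipitation and bead clean-up.

Here, the DNA comes from separately cultured specimens and was extracted with CTAB. It has met neither Xpert buffer nor a rapid lysis kit. We will therefore use the standard workflow, without a reagent pilot or re-extraction.

We will quantify the DNA fluorometrically, prepare libraries as the manufacturer directs, and check their concentration and fragment size. Each isolate will receive three million reads. Assuming that 80% map, the ceiling on mean depth is 3,000,000 × 150 × 0.8 ÷ 4,400,000, or about 82×, which leaves room for ordinary losses. We will review mapping and median depth, top up shallow libraries, and assign lineages as usual.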